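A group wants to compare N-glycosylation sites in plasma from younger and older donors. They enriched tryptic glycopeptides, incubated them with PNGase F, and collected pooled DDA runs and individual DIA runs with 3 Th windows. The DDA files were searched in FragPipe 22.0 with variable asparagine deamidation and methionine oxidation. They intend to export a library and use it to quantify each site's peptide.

The choice of analysis follows from what enters the spectrometer.

An intact glycopeptide carries its whole glycan as a modification. FragPipe 22.0's default glyco-N-DIA export keeps only modifications with UniMod identifiers, which many glycans lack. A library of intact forms therefore stays incomplete however many runs feed it, and direct DIA searching with MS1-derived precursors becomes worthwhile.

Here, PNGase F removed the glycans before measurement. Cleavage converts each formerly occupied asparagine to aspartate, adding 0.984 Da regardless of which glycan was released. That change is deamidation, which has a UniMod identifier, as do oxidation and ordinary cysteine alkylation. The filter consequently has nothing to remove, and the planned library is appropriate.

Filter the DDA identifications to a 1% false discovery rate, export the library, and quantify the DIA runs against it. Keep sites where deamidation falls within an N-glycosylation sequon, then compare normalized intensities between age groups. Because deamidation also occurs spontaneously, a control without enzyme helps exclude false sites. The results describe formerly glycosylated peptides and carry no information about individual glycoforms.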